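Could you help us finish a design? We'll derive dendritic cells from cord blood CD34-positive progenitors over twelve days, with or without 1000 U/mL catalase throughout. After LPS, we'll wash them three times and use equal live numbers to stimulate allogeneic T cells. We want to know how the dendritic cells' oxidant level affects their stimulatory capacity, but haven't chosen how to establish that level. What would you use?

Most people would ask whether catalase will carry over and act on the T cells, but your three washes should deal with that.

I'd pay more attention to how long you're clearing a secreted molecule from around the cells that make it. A population that develops under constant loss may settle on a different rate of production. The concentration outside then stops being a guide to the concentration inside.

If you assayed only the medium, you'd probably see less peroxide, describe the cells as oxidant-poor, and explain any weak T cell response accordingly. If you used only a cellular dye, you might see an increase and think the catalase was inactive.

Both mistakes are possible with monocyte-derived dendritic cells, where a week of catalase cuts medium H₂O₂ by roughly a third but can lift the intracellular signal by roughly 60%. Increased production is the probable explanation. For cord blood progenitors, treat this as a possibility to test.

I'd therefore use two assays on each culture: Amplex UltraRed with peroxidase on the supernatant before washing, and CellROX on an aliquot of cells. Express CellROX as a treated/untreated ratio of medians for each cord, after removing each arm's unstained background.

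To connect the level to function, differentiate both arms with vehicle or the mitochondrial antioxidant MitoQ. Work from about 20 nM to a dose that suppresses the signal with no loss of viability, and wash before adding T cells. If oxidant loss explains catalase's effect, MitoQ should resemble or reinforce it. If an intracellular rise is responsible, MitoQ should move T cell stimulation back towards the control value.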